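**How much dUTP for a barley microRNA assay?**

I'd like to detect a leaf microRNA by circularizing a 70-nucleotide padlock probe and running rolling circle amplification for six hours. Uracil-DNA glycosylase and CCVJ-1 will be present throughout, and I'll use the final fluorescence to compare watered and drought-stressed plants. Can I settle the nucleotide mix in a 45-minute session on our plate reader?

**Best answer:** Your fluorescence builds as the polymerase incorporates uracil, the glycosylase cuts it out, and the dye lights up on trapping the abasic site. That makes extra dUTP sound reliably helpful, but the best amount can depend on reaction length. With the large circle M13mp18, higher fractions are brighter until around 100 minutes, whereas long reactions are brighter below 2%. Whether a little padlock circle does the same is an open question, and 45 minutes won't answer it.

Book the reader for six hours. Give four sets of wells equal amounts of ligated probe, with dUTP making up 0, 1, 10 or 100% of a fixed dUTP plus dTTP total. Record the whole time course, and make sure the labeled wells climb well clear of the 0% wells. Then rank the mixes at 60 minutes and again at six hours.

If the order is unchanged, keep the early leader. If it changes, run your barley samples with the six-hour leader and drop short optimization runs for this assay.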